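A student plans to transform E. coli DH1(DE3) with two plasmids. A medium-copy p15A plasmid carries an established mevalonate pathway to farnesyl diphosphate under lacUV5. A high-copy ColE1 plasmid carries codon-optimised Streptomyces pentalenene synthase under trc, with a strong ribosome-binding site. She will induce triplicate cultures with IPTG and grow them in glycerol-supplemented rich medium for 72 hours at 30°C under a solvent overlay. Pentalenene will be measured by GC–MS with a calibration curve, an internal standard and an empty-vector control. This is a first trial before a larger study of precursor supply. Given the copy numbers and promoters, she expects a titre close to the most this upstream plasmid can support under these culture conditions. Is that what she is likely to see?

The GC–MS reading measures pentalenene that was made and retained. It reflects the upstream plasmid's capacity only if the synthase converts farnesyl diphosphate (FPP) about as fast as the pathway can supply it.

The overlay limits evaporation, the calibration and internal standard support quantification, and the empty vector exposes background peaks. The two origins are compatible. None of this shows which step limits production.

High copy number, trc and a strong ribosome-binding site favour synthase expression, but flux depends on the amount of folded enzyme and its turnover. Sesquiterpene synthases are slow, typically managing well under one reaction per second, and codon optimisation does not ensure folding. An established mevalonate pathway can therefore outrun the synthase despite its lower copy number.

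Nor would 72 hours necessarily allow the synthase to catch up. Excess FPP does not simply wait to be used: it can inhibit mevalonate kinase, be lost as farnesol and impair growth. A synthase-limited culture could thus give a clean, reproducible titre that looks like a precursor ceiling. The larger study might then find no benefit from extra supply and draw the wrong conclusion.

The distinguishing test is to raise synthase expression while keeping the upstream plasmid unchanged. The DE3 host already provides T7 RNA polymerase, which the trc construct does not use. T7 expression could increase active enzyme, although burden or aggregation might offset the gain. A higher titre would show that trc fell short, whereas an unchanged titre would suggest a supply limit only if soluble synthase had increased.

She is likely to see pentalenene, but probably below the maximum this plasmid can support, by a margin that cannot be predicted. She should run a T7-driven synthase alongside the trc version, compare soluble synthase levels, and base the precursor study on the better producer.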